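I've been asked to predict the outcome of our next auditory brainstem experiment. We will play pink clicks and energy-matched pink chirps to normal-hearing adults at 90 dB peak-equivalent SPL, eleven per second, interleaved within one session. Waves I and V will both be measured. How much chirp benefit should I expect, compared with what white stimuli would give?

Electrode drift needn't concern me, since interleaving shares it between conditions.

My temptation is to treat a change of timing as moving responses without resizing them. But wherever two drives converge, pulling them apart may weaken their joint effect. Loud low frequencies reach the cochlear base as well as the apex, and the chirp probably desynchronises that off-frequency drive from the on-frequency one. A forecast based only on better alignment would therefore be too high, and I might later blame the equipment.

What I can't deduce, and have to know, is the balance. Pink weighting deepens the basal loss, to roughly a third in the top band, while the percentage apical gain stays about the same as with white. So I'll predict a modest wave-V gain, smaller than with white, and little or none for wave I, which depends more on the base. I'll mark the sizes as provisional, and recommend white clicks and chirps if a large benefit is the aim.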